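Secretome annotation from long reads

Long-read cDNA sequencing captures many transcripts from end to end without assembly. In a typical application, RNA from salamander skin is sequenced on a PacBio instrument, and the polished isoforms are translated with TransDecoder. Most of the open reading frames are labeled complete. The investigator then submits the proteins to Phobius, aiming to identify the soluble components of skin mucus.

A full-length transcript does not establish where translation begins. TransDecoder may still select an in-frame start upstream of the real one, and the resulting extension can cause Phobius to classify a signal peptide as a transmembrane helix. Immediate filtering therefore undercounts secreted proteins.

Start correction should precede filtering. From predictions on all reading frames, including partial ones, select proteins with no signal peptide and a helix beginning within approximately 70 residues. Truncate each so that it starts at the nearest methionine upstream of the helix, recording those without one as unresolved. Repeat the Phobius analysis, and adopt only starts that yield a signal peptide. Add these proteins, flagged as edited, to the initial positives, and finally exclude any with remaining helices.

Neither the window nor the accuracy of this procedure has been established. Enlarge the window if recovery stays high at its boundary. Because truncated membrane anchors can imitate signal peptides, seek support from homologs with similar starts, a lack of conservation in the deleted region and an independent cleavage-site prediction.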